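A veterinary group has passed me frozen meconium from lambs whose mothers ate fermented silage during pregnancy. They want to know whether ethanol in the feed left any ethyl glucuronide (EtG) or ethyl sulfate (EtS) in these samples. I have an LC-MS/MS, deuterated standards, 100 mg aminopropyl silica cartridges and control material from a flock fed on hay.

My instinct is to elute with ammonia in methanol, but in human meconium that brings interferences along. The solvent is what I need to change. Ammonia in acetonitrile frees EtS and leaves EtG and the impurities bound. After that, weak acid can clear the impurities before stronger acid moves EtG.

I'll homogenize 200 mg with internal standards in 0.5 mL methanol, add 1 mL acetonitrile and spin. Each cartridge reagent will be fresh and used at 1 mL.

I'll condition with methanol and 1% aqueous formic acid, load, rinse with methanol and vacuum-dry for three minutes. I'll collect EtS in 5:95 ammonium hydroxide (25%)/acetonitrile. Next, 1% formic acid in methanol and then plain methanol go to waste. After drying again, I'll collect EtG in 3% formic acid in methanol.

The fractions must evaporate separately, under nitrogen at 50 °C, to avoid signal-suppressing ammonium formate. I'll redissolve them in 100 µL of 0.1% aqueous formic acid.

Lamb material may behave differently, so I'll first assay every fraction from spiked controls, weakening the acid wash if it contains EtG.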